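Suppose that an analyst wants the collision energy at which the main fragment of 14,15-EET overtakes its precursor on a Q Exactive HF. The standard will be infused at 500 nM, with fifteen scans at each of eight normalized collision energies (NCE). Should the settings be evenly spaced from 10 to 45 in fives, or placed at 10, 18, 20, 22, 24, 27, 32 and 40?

Even spacing from the very start of a scale treats every interval as equally informative. That assumption fails when an apparatus begins to respond only some way along its scale. The first intervals then yield nothing new, and a model spanning them may invent a trend.

In this case, 10 and 15 risk being duplicates, while a rapid exchange of precursor for fragment could fall between 20 and 25. The crossover would then owe more to the chosen equation than to the measurements.

Where the response begins has to be learned by observation. For lipid mediators on the HF, it is often near NCE 18, eight units above the lowest setting. A minimum applied energy is a plausible but unconfirmed explanation.

The uneven schedule is therefore preferable, with one point inside the plateau and a cluster just beyond it. The analyst first confirms that replicates at 10 and 18 agree and that 20 differs, adding lower points if the first test fails and searching higher if the second does. Each ion is fitted without the points below the edge. The crossover is quoted only if it lies above that edge, and is reported as unresolved if the fragment already leads on the plateau.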